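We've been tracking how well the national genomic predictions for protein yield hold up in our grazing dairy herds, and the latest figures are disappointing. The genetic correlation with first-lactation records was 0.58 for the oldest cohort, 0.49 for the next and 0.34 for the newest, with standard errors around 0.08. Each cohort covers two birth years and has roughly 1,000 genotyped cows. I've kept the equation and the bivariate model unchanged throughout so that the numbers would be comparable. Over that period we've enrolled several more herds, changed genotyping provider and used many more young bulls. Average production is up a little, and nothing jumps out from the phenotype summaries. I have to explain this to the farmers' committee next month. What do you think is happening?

Most likely the equation is ageing. Young bulls take your cows further from its training population, so accuracy falls. Rescore all cohorts with the current national equation, ideally excluding your cows' records. Recovery in the newest would support updating regularly.

The drop is steep for ageing alone, though. Compare predictions for 30 to 50 cows genotyped by both providers, and correct allele coding or imputation if they disagree. Genotype and pedigree errors can lower the predictions' own heritability, so check it by cohort. If your model fixes their residual variance and covariance at zero, free both, or that noise may bias the trend. Then rerun using only the original herds. If the decline disappears, check the newcomers' pedigrees and management. If nothing helps, push for more grazing cows in the national reference.

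I'd tell the committee that the predictions still help but probably need refreshing, and that the size of the decline is uncertain, at 0.24 with a standard error of about 0.11.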